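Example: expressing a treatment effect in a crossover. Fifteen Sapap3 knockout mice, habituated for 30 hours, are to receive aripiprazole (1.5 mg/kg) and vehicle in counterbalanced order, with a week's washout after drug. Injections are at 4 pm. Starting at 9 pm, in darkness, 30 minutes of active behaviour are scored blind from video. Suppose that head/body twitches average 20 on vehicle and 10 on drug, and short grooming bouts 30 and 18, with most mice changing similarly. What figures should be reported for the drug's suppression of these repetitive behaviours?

My first thought is what else aripiprazole does to a mouse. As a dopamine D2 partial agonist it can reduce movement, and an animal that rests more has fewer chances to groom or twitch. To explain these counts through lost opportunity, it would have to remove 40 to 50% of the time available for those behaviours. But each session supplies 30 minutes of active behaviour, so a sleepier mouse simply takes longer to provide its sample. Some slowing while active could remain, although a near halving seems unlikely five hours after this dose, in the dark phase. The time needed to accumulate the 30 minutes would show any marked sedation.

Next I consider the injection itself. Aripiprazole dissolves poorly and usually needs a solubiliser, which could irritate, while restraint or liquid on the fur can provoke grooming. These effects should largely have faded between 4 pm and 9 pm, and the vehicle session includes the same handling and solvent. The 30 hours of habituation also make novelty an unlikely contributor.

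Could drug linger into the second session? A week is many half-lives in a mouse, and order is counterbalanced. Any residual suppression would lower the vehicle counts and slightly understate the effect, so I see no reason to correct for it.

I would report that aripiprazole reduced head/body twitches by 50%, from 20 to 10 per 30 active minutes, and short grooming bouts by 40%, from 30 to 18. The mean within-mouse reductions are 10 twitches and 12 bouts, or 0.33 and 0.40 per active minute, and the drug-to-vehicle rate ratios are 0.50 and 0.60. I would give each with a 95% confidence interval from the fifteen paired observations, and describe them as effects about five hours after 1.5 mg/kg.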